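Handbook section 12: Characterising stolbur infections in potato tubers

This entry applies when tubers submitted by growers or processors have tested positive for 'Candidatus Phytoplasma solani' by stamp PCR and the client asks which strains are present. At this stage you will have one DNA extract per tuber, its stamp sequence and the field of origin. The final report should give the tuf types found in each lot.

Step 3 does most to prevent an incomplete report. In beet taproots, standard primers can type little more than half of infections, while adding a second system types nearly all. Those rates are not established for potato, so log your own.

1. **Stock both primer systems, HpaII and TaiI.** This keeps a batch from stalling halfway through.
2. **Run Tuf1f/Tuf1r, then fTufAy/rTufAy.** Begin with 25 µL reactions containing 20 ng DNA and each primer at 0.4 µM. Dilute the first product 1:30 and transfer 1 µL. Success is a clear band near 940 bp on 1% agarose.
3. **Switch primers for all blank or very faint lanes.** Amplify the tuber extract with fusAF1/tufBR1, then use fusAF2/tufBR1 for a semi-nested round. These tubers are known to be infected, and dropping them could distort the lot's profile. Do this before repeating or re-extracting, although its advantage over extract cleanup is untested. If no programme is saved, establish annealing temperatures by gradient with positive DNA.
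4. **Digest in two tubes.** Incubate HpaII at 37°C and TaiI at 65°C. The first tells tuf-a from tuf-b, and the second exposes tuf-d.
5. **Run 8% polyacrylamide gels with tuf-a, tuf-b and tuf-d standards.** Make the standards with the sample's primers, because product length affects the pattern.
6. **Subtype tuf-b by sequencing.** Digests leave b1 and b2 unresolved. Start with tubers whose stamp sequence groups with nettle-associated tuf-a strains, as these are good candidates for b2.
7. **Confirm the assignments.** Sequence each multilocus genotype plus random tubers from every field, and trim to the fTufAy/rTufAy region so alignments are comparable. Query any tuf-d lacking its expected stamp partner, STOL.
8. **List totals for each system and include double failures as partial genotypes.** Excluding them can hide diversity.

The second system is a rescue assay. Validate it on a subset of tubers before making it the sole test.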